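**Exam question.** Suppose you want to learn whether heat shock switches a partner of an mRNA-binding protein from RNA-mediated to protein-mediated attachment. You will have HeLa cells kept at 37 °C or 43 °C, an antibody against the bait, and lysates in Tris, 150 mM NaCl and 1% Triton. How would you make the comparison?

**Model answer.** Any digestion test here compares samples that may differ in openness, and a change in reagent entry can imitate a biological change. In amputated tadpole tails, RNA staining of the rod-like notochord fades as healing seals it, mimicking falling expression.

If heat shock tightens mRNA particles, a partner might become RNase-resistant while still attached through RNA, suggesting a false switch.

Some particles, probably owing to compaction, resist even 100 µg/mL RNase A at 150 mM NaCl. I would therefore apply that dose to both lysates at 150, 450 and 600 mM, each beside a no-RNase control, then immunoprecipitate and compare partner/bait ratios. Release by RNase in high salt would reveal a protected bridge. I would propose a switch only if RNase released the partner from unheated samples while heated samples retained it throughout.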